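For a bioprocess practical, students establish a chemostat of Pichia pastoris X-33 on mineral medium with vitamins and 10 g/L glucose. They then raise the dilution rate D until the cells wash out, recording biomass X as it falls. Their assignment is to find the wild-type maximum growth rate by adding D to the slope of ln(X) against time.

Question 1. Why might correct arithmetic give too low a maximum?

Washout reveals the fastest growth possible in the medium supplied, and this medium lacks histidine. Despite its wild-type label, X-33 carries an impaired His4, with glycine replacing cysteine 557. It grows without histidine, but slowly, even when glucose is plentiful.

Question 2. How should the run be changed?

Put filter-sterilized L-histidine in the seed flask, the starting medium and the feed. Ten grams of glucose yields about 5 g of dry cells, each gram needing roughly 10–15 mg of histidine, so start at 75 mg/L. That demand is a general yeast estimate, so repeat at 150 mg/L. Calculate µ = D + slope each time, and accept a dose when doubling it no longer increases µ.

Question 3. Does the supplemented run complete the assignment?

No, it gives only the maximum for X-33 with histidine. Over 70 further mutations inherited from GS115 remain, along with an altered cell wall. The students should obtain their wild-type value from a washout of the unmutagenized ancestor, Y-11430 (CBS7435).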